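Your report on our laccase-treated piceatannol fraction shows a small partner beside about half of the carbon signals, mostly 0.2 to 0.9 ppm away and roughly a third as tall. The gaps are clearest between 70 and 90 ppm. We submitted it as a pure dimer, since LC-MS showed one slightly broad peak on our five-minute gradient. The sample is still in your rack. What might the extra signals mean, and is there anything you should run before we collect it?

The extra signals most likely belong to a second dimer isomer, at roughly 3:1, which a five-minute gradient could easily hide. The 70 to 90 ppm region contains the oxygenated linkage carbons, so diastereomers, such as an open-chain erythro/threo pair, are my first choice. Benzodioxane regioisomers are also plausible from a catechol, while slowly exchanging conformers are less likely.

Please leave the tube with us for these runs:

1. We'll record a quantitative proton spectrum for the ratio and linkage couplings. In a benzodioxane, about 8 Hz indicates trans and 2 to 3 Hz cis, so two trans sets would suggest regioisomers.
2. COSY, HSQC and HMBC will test whether both components have the same connectivity.
3. ROESY will check for exchange between the sets, followed by gentle warming if needed. Exchange peaks or reversible merging would favor conformers.

Open-chain 8-O-4′ isomers can have matching couplings and ROEs in DMSO-d6, probably through rotational averaging. For that linkage, we'll assign threo to the set with both C-7′ and C-8′ further downfield, then check that it has the larger coupling in acetone-d6. The labels will be tentative, since piceatannol dimers may not follow this resveratrol pattern.

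Meanwhile, run any retained material on a shallow 30-minute gradient, trying phenyl-hexyl or PFP if C18 fails. In negative mode, extract m/z 485 for a simple oxidative dimer and 503 for its water adduct. Two peaks of the same mass would support isomers and give you a starting point for purification. Until then, treat the fraction as a mixture in any assay.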